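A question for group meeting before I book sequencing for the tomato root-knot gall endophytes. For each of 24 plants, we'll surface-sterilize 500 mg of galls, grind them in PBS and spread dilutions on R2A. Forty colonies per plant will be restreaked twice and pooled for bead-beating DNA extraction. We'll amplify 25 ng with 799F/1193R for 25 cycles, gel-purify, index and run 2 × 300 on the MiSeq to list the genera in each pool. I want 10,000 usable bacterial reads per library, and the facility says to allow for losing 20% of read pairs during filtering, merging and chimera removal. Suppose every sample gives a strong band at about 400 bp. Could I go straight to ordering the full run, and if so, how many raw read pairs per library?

The first thing I'd wonder about with gall endophytes is host DNA taking your reads. The 799F primer discriminates against chloroplasts, but plant mitochondrial sequences can still amplify, and galls contain nematode material too. What actually reaches your extraction tube, though? The homogenate is diluted onto R2A, and you pick colonies and restreak them twice. Tomato and nematode DNA cannot multiply on those plates, so your primers meet 25 ng of essentially microbial DNA. There is no reason to add a host allowance or run a pilot to measure one.

Could the band be something other than bacterial 16S? You might pick an occasional yeast, but that is unlikely to contribute much in a pool of bacterial colonies. A strong product at about 400 bp is what these primers should give, and gel purification removes primer dimers and products of other sizes. Paired 300-base reads overlap generously on that insert even after trimming, so I see no reason to exceed the facility's loss estimate.

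Then there is uneven representation. Each pool holds at most forty isolates, so 10,000 usable reads gives an average of 250 per isolate. Biomass, lysis, 16S copy number and primer matching will spread that out, but bead-beating helps with tough cells, and an isolate represented at a tenth of the average would still give about 25 reads. You want a list of genera, so moderate distortion of their proportions does little harm. R2A and the forty picks limit which organisms enter a pool, but the contents of the pool are exactly what you are asking about.

That leaves the processing loss. Keeping 80% means you need 10,000 divided by 0.8, or 12,500 raw pairs, with each merged pair counting as one usable read.

Yes, I'm confident you can go straight to the full run. Order at least 12,500 raw read pairs per library, which is 300,000 across the 24 libraries.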